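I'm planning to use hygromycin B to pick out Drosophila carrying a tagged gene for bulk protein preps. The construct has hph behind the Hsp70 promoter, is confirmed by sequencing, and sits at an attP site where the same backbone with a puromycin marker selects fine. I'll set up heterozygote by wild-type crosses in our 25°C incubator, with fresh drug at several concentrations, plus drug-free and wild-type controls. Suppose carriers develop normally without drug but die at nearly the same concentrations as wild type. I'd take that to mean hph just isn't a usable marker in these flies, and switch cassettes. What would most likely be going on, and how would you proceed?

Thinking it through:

Carriers dying at nearly the wild-type dose would mean that they have little effective resistance, which could reflect either the enzyme or its supply. Sequencing argues against a broken coding region, and normal development without drug argues against a harmful insertion. Inactive drug would let both genotypes live, while a concentration series should reveal any substantial window between them. Half the offspring will be noncarriers, but that cannot explain the death of identified carriers.

An intrinsically unsuitable enzyme also seems unlikely. Hygromycin phosphotransferase works in a wide range of eukaryotes, including cultured Drosophila cells, and 25°C should pose no stability problem.

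The temperature matters more for the promoter. Without heat shock, Hsp70 supplies only low basal expression. The puromycin result shows that the site permits expression and that this trickle suffices for one enzyme against one drug. It does not show that it suffices for hph, which has different kinetics and must protect feeding larvae from a different inhibitor. Having only one copy would make any shortfall worse.

The likeliest explanation is thus too little hph expression from the uninduced promoter, although this remains an inference until expression is raised. The marker should not be abandoned on that result alone. The useful next step is to repeat the dose series with brief daily heat shocks, roughly 30 to 60 minutes at 37°C from early larval life, treating the wild-type and drug-free controls identically. A widening survival gap would confirm that expression was limiting.

If it does, hph behind a strong constitutive promoter such as Actin5C or ubiquitin would suit bulk preparations, since repeated heat shock could alter the protein being collected. Switching markers becomes justified if raising expression still gives no usable window.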